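How much of a measurement belongs to the spot where it was taken? Geneticists assess the places where DNA copying begins by measuring fresh DNA nearby. The signal forms a peak, so deleting a stretch that brings the measuring point closer can make a starting site seem stronger. On any slope, moving the observer changes the answer.

Ocean monitoring offers a comparable choice.

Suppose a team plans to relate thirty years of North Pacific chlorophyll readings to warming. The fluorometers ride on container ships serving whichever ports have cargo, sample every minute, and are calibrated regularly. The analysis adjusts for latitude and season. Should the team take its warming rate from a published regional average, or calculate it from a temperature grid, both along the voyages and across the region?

Here too the measuring point is mobile, and travel across a gradient can be mistaken for change through time. The ship is the measuring point, and the ocean's temperature pattern supplies the slope. A drift toward cooler water would mean blaming warming that the samples never met, while the opposite drift would understate their exposure.

The second option is better. The Pacific outcome needs checking, but at Atlantic plankton recorder locations, open-ocean bias can erase or reverse warming even after such adjustments, probably through shifting routes. Shelf locations track their provinces well. The team should fit month, centred latitude and year to the sampled cells and months, weighted like the chlorophyll data, and to the complete grid. If the slopes and their intervals disagree, its chlorophyll conclusions should stay with the waters sampled.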